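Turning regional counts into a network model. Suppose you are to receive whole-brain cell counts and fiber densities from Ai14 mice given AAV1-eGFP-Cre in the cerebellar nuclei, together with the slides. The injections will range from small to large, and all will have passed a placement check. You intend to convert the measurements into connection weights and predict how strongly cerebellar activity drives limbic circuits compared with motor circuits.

Decide which connections are cerebellar before calculating any weights. Injections of this kind tend to infect some parabrachial neurons even when they pass a placement check, and minimal Cre activates the reporter. A model built from the full table could thus credit the cerebellum with parabrachial connections, especially on its limbic side. Averaging across animals will not remove a leak that they share.

1. Sort the regions against conventional tracing. Retain established targets, including motor and intralaminar thalamus, zona incerta, superior colliculus and red nucleus. Flag unexpected regions that receive parabrachial input, such as the amygdala, reuniens and suprachiasmatic nucleus. This choice matters most to your prediction.

2. Return to the slides. Review all levels of the ipsilateral parabrachial nucleus, its targets, and the nuclei adjoining the injection, including the vestibular and cochlear nuclei. Do not score reporter-positive parabrachial cells as proof of infection, because that region is itself a cerebellar recipient.

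3. Keep injection size and hemisphere attached to each measurement. Injections spanning all three nuclei leak more and give dense ipsilateral central and basomedial amygdala fibers, whereas lateral nucleus injections give sparse contralateral ones. Do not derive a volume correction from that contrast, since the nuclei and side differ too.

4. Because the limbic prediction depends on flagged regions, request injections that include a Cre-independent, non-transsynaptic marker of another color. Marker in parabrachial somata suggests leakage or retrograde uptake, and its absence argues against leakage without ruling out trace infection. Small, dorsal injections are a workable choice here, though their advantage is unproven and they can miss true targets.

5. Where direct infection is substantial, first try dropping those animals and see which flagged regions remain.

6. Seek independent confirmation of those regions, for example by retrograde tracing of every proposed link.

Build the model now from the established targets. Enter the flagged weights as unknown, not as zero, and withhold the limbic-to-motor comparison until those connections are resolved.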